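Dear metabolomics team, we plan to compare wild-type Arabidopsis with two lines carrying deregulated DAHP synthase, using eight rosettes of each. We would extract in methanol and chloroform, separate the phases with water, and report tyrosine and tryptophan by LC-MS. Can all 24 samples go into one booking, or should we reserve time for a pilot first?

Your lines will be rich in pathway intermediates, so we asked whether handling could turn one of them into something you count. Procedures sometimes perform an extra reaction, as when a kinase meant for one site on a crystallographer's protein probably modifies the linker too, inviting a wrong assignment.

For that to mislead you, the new product must be among your analytes. In these plants, partitioning with water converts about half the accumulated arogenate into phenylalanine, which can then read up to sixfold too high. But you are reporting tyrosine and tryptophan, and the water method suits both.

One booking will do. Extract 30–40 mg of frozen powder per rosette, include norvaline as the internal standard, and partition with water as planned. Send all 24 together, and we will inject them in random order.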